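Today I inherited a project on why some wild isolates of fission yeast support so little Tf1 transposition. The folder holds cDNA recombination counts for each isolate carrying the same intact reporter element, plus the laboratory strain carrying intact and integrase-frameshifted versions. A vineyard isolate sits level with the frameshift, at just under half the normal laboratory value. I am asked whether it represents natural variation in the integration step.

What catches my eye is that the isolate's element encodes integrase, while its comparator makes none. The protein boosts recombination without catalysis, so a pure integration block should leave around two-thirds of the normal signal. This isolate looks about a third short of that.

I need several active-site mutants in the laboratory strain, verified as stable and unable to integrate. I will assay everything together and divide the isolate's frequency by their mean. If the gap holds, I cannot call it integration-specific. An earlier step, or recombination itself, may differ in this background.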